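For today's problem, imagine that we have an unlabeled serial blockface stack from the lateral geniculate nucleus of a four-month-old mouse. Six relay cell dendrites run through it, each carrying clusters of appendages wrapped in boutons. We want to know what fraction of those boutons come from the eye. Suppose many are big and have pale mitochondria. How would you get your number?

You will be tempted to count the big pale ones. But in this preparation, the dendritic terminals of interneurons, called F2 boutons, overlap retinal boutons in volume, and some have pale mitochondria too. Raising your size cutoff won't separate them cleanly, and it throws away many small pale boutons. Flattened vesicles and symmetric synapses may be too poorly resolved to help.

So ask which way the synapses point. Take each pale or ambiguous bouton through consecutive sections. If it both makes and receives synapses, call it F2. Adhesion junctions can fool you, so insist on parallel membranes and docked vesicles on the sending side in at least two adjacent sections. If a bouton leaves the stack without showing an input, it stays unresolved.

Labs get different results here, so measure the effect yourself. On fully contained boutons from dendrites with triads, compare the retinal fraction by pallor with the fraction after an independent scorer reclassifies those receiving synapses. The second number goes in your figure, labeled putatively retinal.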